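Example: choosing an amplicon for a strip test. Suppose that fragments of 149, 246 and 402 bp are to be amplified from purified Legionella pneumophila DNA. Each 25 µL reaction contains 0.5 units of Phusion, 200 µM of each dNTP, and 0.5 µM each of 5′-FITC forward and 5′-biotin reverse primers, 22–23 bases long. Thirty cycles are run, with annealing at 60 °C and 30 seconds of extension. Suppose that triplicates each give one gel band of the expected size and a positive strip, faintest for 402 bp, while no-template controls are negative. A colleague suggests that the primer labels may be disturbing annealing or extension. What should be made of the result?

I ask first where the labels sit. Both are at the 5′ ends, more than twenty bases from where Phusion extends, and such labels usually shift melting temperature only slightly. To matter, they would have to suppress amplification or cause mispriming, yet every replicate gives a single band of the right size. The faint 402 bp strip is also poor evidence against them, since the same labels are on the fragments that work well.

Could labelled primer dimers be producing the lines? They can bridge a strip just as an amplicon does, but they should also appear without template, and those controls are negative.

The weaker line has an ordinary explanation. Each product carries one of each label regardless of length, so a given mass of 402 bp DNA supplies only about 37% as many labels as 149 bp DNA. Longer fragments may also be captured less efficiently. Thirty seconds is ample extension time.

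I would accept that all three fragments amplify and are detected, with no sign of meaningful interference from the labels. I would take the 149 bp fragment forward, with 246 bp as a sound alternative.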